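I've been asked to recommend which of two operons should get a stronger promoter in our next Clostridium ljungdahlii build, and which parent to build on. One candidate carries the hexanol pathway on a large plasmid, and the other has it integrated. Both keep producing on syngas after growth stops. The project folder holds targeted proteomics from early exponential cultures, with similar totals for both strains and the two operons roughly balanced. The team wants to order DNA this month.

The order depends on knowing which enzymes are scarce while hexanol accumulates, and these samples are too early to tell me. Similar strains can diverge by stationary phase, and plasmid expression can sink under selection. I could end up improving the wrong operon in the wrong parent. Above all, I need a later harvest.

First I'll follow density, pH and products for both strains in the vessels we intend to use, since bottles and fermenters plateau at different densities. I'll harvest as each enters stationary phase, before density declines, with gas still available so that starvation doesn't set the timing. If funds allow, I'll also sample early exponential growth in those same cultures.

Antibiotic exposure and pH regime must match, because either can shift the comparison. I'll check that both strains are resistant before giving both the drug.

From triplicate cultures I'll take 15–50 mL each, more when the culture is thin. I'll chill the samples, spin at 4,000 × g for 10 minutes at 4 °C, freeze the pellets at −80 °C and save the supernatants for product analysis.

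Peptide standards will give me each enzyme in nanograms per microgram of soluble protein. I'll total the pathway and each operon separately, as a healthy sum could conceal the weak operon I'm looking for. A native carbon-fixation enzyme will be my benchmark, although it may change too.

With both harvests, retention is late abundance divided by early abundance, and values clearly under one indicate fading. The late sample alone can't separate that from expression that was always poor. Wherever levels are low, I'll test for plasmid loss or deletions before blaming a promoter.

The evidence tying late abundance to output is thin and correlative, so final titers get the last word on the parent. If we prototype on a plasmid and then integrate, I'll repeat the comparison afterward.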